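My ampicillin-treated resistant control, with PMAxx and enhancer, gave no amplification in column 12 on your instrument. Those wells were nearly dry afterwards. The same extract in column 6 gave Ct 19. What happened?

Those wells almost certainly evaporated because the seal leaked along that edge of the plate. As water escapes, salts concentrate and the reaction fails. Ct 19 from the same extract in column 6 shows that the DNA amplifies, so the ampicillin, PMAxx and enhancer aren't responsible.

The likely causes, in order, are these:

- The film wasn't fully bonded. Look for a lifted or wrinkled edge, or film placed off centre. Keep the rim dry and press with an applicator, especially around the perimeter.
- The plate warped or the lid pressed unevenly. Use a plate and seal specified for the block, with any required adapter. With strips, check the caps and balance the opposite side with empty ones.
- The heated lid isn't clamping or heating properly. Check that it is on and at the recommended temperature, usually about 105°C. Suspect this if the same side fails repeatedly.

Exclude column 12 as a technical failure, rather than reading it as susceptibility, and check volumes in column 11 and the other edge wells, since partial evaporation can shift Ct. Repeat any comparison that depended on a dried well from the existing extracts, with no need to redo the PMAxx treatment.

You can use column 6 as the control if its volume was normal and it is close to its matching no-ampicillin reaction. If it is several cycles later, compare PMAxx with and without enhancer on ampicillin-treated resistant and susceptible controls, since the enhancer may let dye into even resistant E. coli after ampicillin, making them look susceptible.

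For the rerun, spin down the sealed plate and put controls in interior wells. If drying recurs, cycle a plate of water with a new lot of seals. Loss on the same side again points to the lid, so send technical support the run file and a photo of the plate.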